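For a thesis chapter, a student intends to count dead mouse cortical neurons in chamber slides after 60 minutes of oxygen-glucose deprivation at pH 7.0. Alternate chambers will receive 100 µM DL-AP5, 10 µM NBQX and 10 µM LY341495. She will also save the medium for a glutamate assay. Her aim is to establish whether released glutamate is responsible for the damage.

**1. Is her DL-AP5 equivalent to 50 µM D-AP5?**

No. Its L-isomer binds the acid-sensing channel ASIC1a and enlarges its currents in transfected cells at pH 7.0. D-AP5 does not enlarge them, so she should use that isomer alone.

**2. Suppose she switches, and treated chambers contain more glutamate and more dead cells. What follows?**

This is the expected pattern: in such cultures the D-AP5 cocktail raises extracellular glutamate severalfold and aggravates ASIC1a-dependent death. She cannot dismiss glutamate, because it potentiates ASIC1a directly despite the blockers. Nor does the assay prove it guilty. Whether the surplus drives the channel or escapes from cells dying for another reason is unsettled.

**3. Which addition makes the counts interpretable?**

She needs an ASIC1a control, which is informative under either explanation. Knockout largely prevents the cocktail's extra damage, and the inhibitor PcTX-1 suppresses injury. With ordinary mice, she should assign chambers to vehicle, cocktail containing 50 µM D-AP5, 100 ng/ml PcTX-1, and cocktail plus PcTX-1, all matched within 0.02 pH units once the drugs are in.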